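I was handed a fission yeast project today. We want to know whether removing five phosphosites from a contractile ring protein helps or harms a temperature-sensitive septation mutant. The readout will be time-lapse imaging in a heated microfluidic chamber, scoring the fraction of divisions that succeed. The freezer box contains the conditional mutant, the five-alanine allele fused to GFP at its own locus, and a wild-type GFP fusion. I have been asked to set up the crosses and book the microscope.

My question concerns five substitutions, but this strain also differs by a whole GFP. At first the wild-type fusion looks like the control for that. However, it only tells me what GFP does to the normal protein. If the mutant protein alone is disturbed by the fusion, my control will look fine and I will blame the phosphosites.

That could even give me the wrong direction. In budding yeast, net1-6cdk-TEV-9Myc reportedly worsens mitotic exit mutants, while untagged net1-6cdk suppresses them. Watching single cells would not protect me, because the ambiguity is in the strain. I need the plain allele before I cross anything.

1. I will use the fusion strain as a PCR template, taking the five substitutions and leaving GFP behind.
2. I will put a counterselectable ura4 cassette into the native gene in our ura4 deletion background, then replace it with the fragment, selecting on 5-FOA. If disruption harms growth, I will use a diploid.
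3. I will sequence the entire gene, since some recombinants may lack sites, and confirm the natural stop codon. I will also recheck any known defect of the allele.
4. I will cross to the septation mutant, germinate at a permissive temperature and follow the unmarked allele by sequencing. The conditional single mutants must still be temperature-sensitive.
5. I will image several independent double mutants beside both kinds of single-mutant sibling, using transmitted light. I need one temperature where the conditional mutant mostly divides, to see enhancement, and another where it mostly fails, to see suppression.

The Net1 precedent is a single allele and partly unpublished, so our GFP may be harmless and still useful for localization. I can check by running wild type and mutant, each with and without GFP, in the conditional background. Even a clean rescue would not prove that phosphorylation inhibits septation, because alanines can change a protein in other ways.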